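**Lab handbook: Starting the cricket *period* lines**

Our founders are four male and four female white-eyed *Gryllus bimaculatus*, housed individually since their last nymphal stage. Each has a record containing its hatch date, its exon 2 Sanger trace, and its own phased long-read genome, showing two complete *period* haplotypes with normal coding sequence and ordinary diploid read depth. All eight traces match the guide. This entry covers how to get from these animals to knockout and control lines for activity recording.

A matching Sanger trace is produced by whichever chromosomes the primers can amplify. It can mislead when an animal has a deletion over a primer site, and white-eyed crickets can carry one that removes *period* exon 2. That would be a concern if we had only the traces, or an assembly from some other member of the strain. Our records show both intact copies in each actual founder, so accept all eight as wild type and start without further screening.

1. **Set up four single pairs and label their egg dishes.** Known parentage lets you trace each edit and keeps untested stock animals out of the lines.
2. **Collect freshly laid eggs and inject some with Cas9 and the guide.** Early injection improves the chance that an edit reaches the germ line.
3. **Rear uninjected siblings under the same conditions.** They supply mates and controls with a matching genetic background.
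4. **Cross injected adults to uninjected animals from these families.** Injected crickets are usually mosaic, so their own tissue does not reliably show what they will transmit.
5. **Sequence exon 2 in the offspring and choose frameshift carriers.** Keep independent alleles where possible, because agreement between them argues against an off-target effect.
6. **Intercross carriers of the same edit and genotype their young.** Expect about a quarter to be homozygous if survival is unaffected. Confirm the edit in both parents and two copies in the animals that will establish the line, since cutting can itself create larger deletions.
7. **Entrain knockouts and wild-type siblings together, then record them in constant darkness.** Match age and sex, and mix genotypes across recorder positions so that the comparison reflects the gene.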